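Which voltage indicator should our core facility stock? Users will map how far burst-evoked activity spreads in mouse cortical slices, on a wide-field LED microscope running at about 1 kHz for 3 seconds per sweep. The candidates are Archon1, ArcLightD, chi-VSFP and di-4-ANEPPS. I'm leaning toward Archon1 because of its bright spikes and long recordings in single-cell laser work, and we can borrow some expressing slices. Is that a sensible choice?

It is reasonable, but the laser work may not predict your baseline. With wide-field light and filters not tailored to it, an Archon1 slice recording can shed 4 to 5% in 3 seconds, where the others shed 1 to 2%. That may not hold on every microscope.

Switching would not necessarily help. Archon1's burst responses are variable but average around five times those of chi-VSFP, so each drifts by roughly double its own signal. ArcLightD fares a little better, yet it too drifts more than it responds.

Use the borrowed slices for an acceptance test. Holding field, LED current and sweep length fixed, record once with stimulation and twice without. Log the first blank's initial brightness and its drop in counts and percent. Normalize all three to their starting values, then subtract that blank from each of the other two. One result is your response, and the other estimates your correction error.

If the weakest responses your users need to map dwarf that error, stock Archon1 and put blank subtraction in the standard protocol.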